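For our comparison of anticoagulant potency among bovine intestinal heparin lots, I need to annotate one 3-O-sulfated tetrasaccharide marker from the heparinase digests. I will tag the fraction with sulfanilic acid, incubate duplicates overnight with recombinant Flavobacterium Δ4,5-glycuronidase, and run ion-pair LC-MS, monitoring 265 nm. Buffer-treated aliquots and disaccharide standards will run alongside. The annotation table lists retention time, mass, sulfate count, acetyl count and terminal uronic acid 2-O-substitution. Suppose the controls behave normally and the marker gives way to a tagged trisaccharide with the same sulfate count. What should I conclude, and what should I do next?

That result would point to a terminal unsaturated uronic acid with no 2-O-sulfate. The glycuronidase removes this residue from the nonreducing end, but a sulfate at position 2 blocks it. Conversion to a trisaccharide, with a loss of about 158 Da, and retention of every sulfate would give me two lines of evidence that agree.

Could a 2-O-sulfatase have cleared the way during the overnight incubation? That is unlikely with a recombinant preparation, and the product would then be one sulfate short. Sulfate loss in the ion source can distort counts, but it would have to strip the parent consistently while sparing the product, and it still would not explain why the enzyme cut. Spontaneous breakdown is worth considering for a 3-O-sulfated reducing sugar, which is prone to peeling. However, my product keeps its reducing-end tag, and chemical decay would also appear in the buffer-treated aliquots.

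The label should not mislead me either. Sulfanilic acid sits at the opposite end from the cleavage and contributes the same sulfonate to parent and product, so it cancels in the comparison. It also keeps the product visible at 265 nm after the unsaturated chromophore is gone, so I am following the appearance of an identified product as well as the loss of a peak. The digest does not locate the remaining sulfates or independently prove the 3-O-sulfate, but my table does not ask for those positions.

I can therefore annotate the terminal residue, with high confidence, as ΔUA without 2-O-sulfation. I will enter that alongside the intact marker's retention time, mass, sulfate count and acetyl count, and move on to comparing the lots.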